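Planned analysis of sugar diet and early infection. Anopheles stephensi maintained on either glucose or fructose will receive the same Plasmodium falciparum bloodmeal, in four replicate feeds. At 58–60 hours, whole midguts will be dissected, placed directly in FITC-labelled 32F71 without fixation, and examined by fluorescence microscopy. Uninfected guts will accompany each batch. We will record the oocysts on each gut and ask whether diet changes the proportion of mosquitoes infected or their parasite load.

Counts will be analysed as they stand. The antibody 32F71 does give false blanks when used to find invading ookinetes in paraformaldehyde-fixed epithelial sheets, for reasons that remain unclear. Work of that kind needs a known infected cohort to test the stain, and Giemsa-stained serial sections until it passes. Here the guts are unfixed and whole, and the targets are early oocysts on the outer surface. At 56–62 hours in A. stephensi, this preparation gives counts similar to those on day 10.

An observer blind to diet will count oocysts over each entire gut, referring to the uninfected guts for background fluorescence. A gut with at least one oocyst will be classed as infected. We will compare prevalence by logistic regression and load by negative binomial regression, including feed in both models and reporting effects with 95% confidence intervals.

Our conclusions will concern oocyst establishment, since these counts do not show where any earlier losses occurred. We will proceed with the planned stain and enter guts without oocysts as zeros.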